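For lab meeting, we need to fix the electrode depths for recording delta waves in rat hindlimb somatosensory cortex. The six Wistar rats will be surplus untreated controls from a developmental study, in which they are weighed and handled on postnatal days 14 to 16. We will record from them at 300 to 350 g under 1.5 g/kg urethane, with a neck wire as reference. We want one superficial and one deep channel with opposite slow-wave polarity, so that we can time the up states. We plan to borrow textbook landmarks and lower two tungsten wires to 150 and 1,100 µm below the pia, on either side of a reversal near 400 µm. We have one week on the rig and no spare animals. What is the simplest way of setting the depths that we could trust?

The borrowed depths would fail if these rats had unusual cortex, or if either tip landed on the wrong side of the reversal.

The animals' history gives little reason for concern. They were untreated, and brief weighing and handling as pups should not shift adult layers by hundreds of micrometres. At 300 to 350 g, adult landmarks apply, and urethane normally produces clear slow waves.

The deep wire has 1,100 − 400 = 700 µm of margin and should sit around layer 5 in a cortex nearly 2 mm thick. The superficial wire has only 400 − 150 = 250 µm before the reversal and 150 µm before the surface. Assuming a combined error of 100 µm from dimpling, zeroing and variation between animals, both wires work. At 300 µm, the superficial one could be outside the tissue or at the reversal. The margins therefore secure the deep position but do not settle the shallow one.

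The neck reference could add a shared signal that obscures the inversion, but this too would show in the live traces. Mapping a full depth profile in every rat would spend rig time on more information than two channels require, whereas checking polarity takes minutes.

The plan to adopt is to lower the wires to 150 and 1,100 µm, zeroed at the pia, with one precaution: confirm opposite polarity in each rat before recording. Once the tissue has settled and slow waves are steady, up states should be negative on the deep wire, coinciding with multiunit firing if it is resolvable, and positive on the superficial one. If the superficial signal is flat or in phase, adjust that wire in 50 µm steps, trying upwards first, until it inverts. The planned depths will probably work in most of the six, and the check makes an unnoticed miss unlikely.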